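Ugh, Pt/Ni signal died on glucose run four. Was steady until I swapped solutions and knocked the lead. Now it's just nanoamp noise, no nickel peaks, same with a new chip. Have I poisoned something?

Poisoning is very unlikely. You've almost certainly got an open circuit from the knocked lead, since even a poisoned chip would show background current, and a new one should have restored the nickel peaks.

1. With the cell off, reseat every plug and clip, starting with the lead you knocked. Check that each goes to the right electrode and that the chip's pads are dry and lined up in the connector.
2. Make sure the new solution covers all three electrodes, with no trapped bubble. Confirm that it's really your electrolyte, because plain water could also flatten the signal.
3. If it's still dead, run the dummy cell, or put a 10 kΩ resistor between the working lead and the joined reference and counter leads. Sweeping from −0.5 to +0.5 V should give a straight line from −50 to +50 µA.
4. If that fails, check each lead for continuity while wiggling it, as wires often break inside the insulation near the clip. Replace any bad one. If the leads are fine, restart the potentiostat, check the current range and run its self-test.
5. If the resistor test passes, suspect the chip holder or reference connection, and try clipping directly to the pads.

Once the peaks return, tape the cable down and rerun a standard before repeating run four. Your original chip may well be fine.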